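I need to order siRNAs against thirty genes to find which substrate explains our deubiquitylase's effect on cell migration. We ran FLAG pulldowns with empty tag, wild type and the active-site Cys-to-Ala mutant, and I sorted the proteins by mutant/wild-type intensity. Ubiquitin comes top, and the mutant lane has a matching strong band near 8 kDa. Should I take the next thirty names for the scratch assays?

That band near 8 kDa is the size of free ubiquitin, which may be plugging your mutant and excluding substrates. The gene you want could therefore be at the bottom of your ranking.

Before ordering, test each bait separately against empty tag (twofold enrichment, 5% false discovery rate) and pool the hits. Give the first siRNA slots to proteins consistently recovered by wild type but missing from the mutant, then fill up with other hits. Plugging is only an inference, so check your leading candidates by endogenous immunoprecipitation and in vitro deubiquitylation.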